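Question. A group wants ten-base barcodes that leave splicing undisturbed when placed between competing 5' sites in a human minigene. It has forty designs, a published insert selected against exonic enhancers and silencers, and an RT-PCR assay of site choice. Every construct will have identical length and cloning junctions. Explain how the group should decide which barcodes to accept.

Model answer. Altered spacing between the sites is the obvious concern, but equal lengths mean that it cannot explain differences among constructs.

Acceptance, however, means resembling a standard that is only assumed to do nothing. An active standard conceals similar activity in whatever is compared with it. For example, solvents that themselves reduce infection in mice make a dissolved drug seem less effective. If the published insert is active, the group would accept equally disruptive barcodes and reject harmless ones.

Such an insert can contain an intronic element despite its exonic screening, and the likely result is suppression of the intron-proximal site. Matching it therefore does not prove neutrality. The group should screen barcodes and controls, including junctions, against conserved intronic motifs as well. It should measure six to nine unrelated controls in triplicate, because some sequences act without any recognised motif. Controls showing both a motif and its predicted shift are reclassified and reported. Barcodes should be accepted if they lie close to the remaining mean, judged against the variation among control sequences.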